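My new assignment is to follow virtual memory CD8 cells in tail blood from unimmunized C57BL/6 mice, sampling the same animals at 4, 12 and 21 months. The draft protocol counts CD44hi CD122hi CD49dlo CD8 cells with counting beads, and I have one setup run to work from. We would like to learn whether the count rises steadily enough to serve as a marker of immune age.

Each count will arise from two populations that share those surface markers: Ly49− virtual memory cells and Ly49+ regulatory cells. In spleen, the former keep accumulating, whereas the latter crest near 10 to 12 months and then recede. Added together, they could give me a steep rise followed by a false plateau. Using each mouse as its own baseline would not fix that.

I will put the Ly49 antibody 14B11 in a spare channel and split the final gate, setting the threshold against naive CD8 cells and NK cells. At every bleed I will measure that mouse's Ly49+ share, f, and calculate virtual memory cells per microliter as gated cells per microliter × (1 − f). I must never carry the four-month value of f forward. Both fractions get their own curve, and I want extra mice for the variable final age.

Reports from other groups are mixed, and blood may not mirror spleen. Before starting, I will stain both tissues from spare mice and confirm that Helios is concentrated in the Ly49+ fraction.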